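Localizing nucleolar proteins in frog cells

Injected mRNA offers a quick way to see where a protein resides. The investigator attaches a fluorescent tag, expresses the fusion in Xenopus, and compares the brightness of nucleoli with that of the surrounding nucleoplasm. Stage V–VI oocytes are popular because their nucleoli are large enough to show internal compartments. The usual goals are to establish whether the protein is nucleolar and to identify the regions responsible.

Fluorescence in an oocyte nucleolus reports only newly made protein that has joined an existing structure. A true resident can therefore appear absent, probably because its sites are occupied and turn over slowly. Tagged Gar1 and Nhp2 accumulate, whereas their partners Dkc1 and Nop10 do not detectably do so.

Study Dkc1 in embryos, where it does accumulate, by injecting at the one- or two-cell stage and imaging after gastrulation. Evidence is limited, so try other stable core subunits in both systems. Map targeting regions only where the full-length fusion is enriched.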